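The job of thioflavin T is to tell you how much amyloid has formed, by glowing when it binds fibrils. But mix amyloid-beta monomers with a non-ionic amphipol polymer, and you can get abundant fibrils with hardly any glow. The polymer possibly covers the places where the dye binds.

Now take TUNEL, which uses an enzyme to label broken DNA. In damaged mouse eggs recovering without microtubules, labelling falls while breaks remain, probably because disordered chromosomes shut the enzyme out. Each time, an apparently unreachable target gets reported as missing.

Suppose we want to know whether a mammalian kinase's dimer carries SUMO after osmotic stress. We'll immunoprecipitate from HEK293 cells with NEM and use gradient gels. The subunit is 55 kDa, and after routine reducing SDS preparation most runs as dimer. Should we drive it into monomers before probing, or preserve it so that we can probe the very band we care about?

Notice that preserving a structure also preserves its hiding places, and anything in them lowers the reading. Our antibody is in the position of that dye or that enzyme, and we could declare a modified dimer unmodified. Those cases call for a different assay, whereas we can dismantle the obstacle.

So make monomers. An SDS-resistant dimer can keep SUMO hidden on a Western even when another antibody stains it beautifully. Save a routine reference, and explore 5 to 60 minutes at 95°C in reducing 2× SDS loading buffer. Pick the mildest treatment giving nearly complete conversion, with monomer rising as dimer falls. Then look near 70–75 kDa for a kinase band whose SUMO signal exceeds the reference's.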